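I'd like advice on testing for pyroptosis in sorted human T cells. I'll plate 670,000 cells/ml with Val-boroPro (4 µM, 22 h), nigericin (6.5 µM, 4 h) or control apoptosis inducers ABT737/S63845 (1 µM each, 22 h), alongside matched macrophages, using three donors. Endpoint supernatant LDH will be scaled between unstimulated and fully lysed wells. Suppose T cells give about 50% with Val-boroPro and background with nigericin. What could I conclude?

I picture a T cell meeting Val-boroPro. The drug enters and inhibits DPP8 and DPP9, which can free CARD8 to activate caspase-1. If gasdermin D is then cleaved, the cell swells and ruptures within hours, releasing LDH. That is a plausible route in resting human T cells.

But I can also picture the cell entering apoptosis. It shrinks and initially keeps its membrane intact, then sits in a well with no phagocytes to clear it, since the macrophages are cultured separately. Over the following hours its ATP runs down and its membrane fails. By 22 hours it can have released the same LDH. Could this account for a signal as large as 50%? It could if apoptosis began early, and subtracting unstimulated wells would not remove drug-induced death. Indeed, ABT737/S63845 should trigger apoptosis within a few hours, so I expect those control wells to release substantial LDH too. They are unlikely to provide the clean negative needed to make this endpoint specific.

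A cell in nigericin has a different experience. It loses potassium quickly, but can only respond through NLRP3 if that machinery is present and primed. It is also measured 18 hours earlier. Background release therefore shows only that it has not lysed by four hours, and is informative about NLRP3 only if suitably primed macrophages respond.

I could conclude that Val-boroPro causes loss of membrane integrity amounting to about half the releasable LDH, while nigericin does not under these conditions. I could not yet call that pyroptosis, although it is a good candidate. I would image the cells over time with annexin V and an impermeant dye, looking for ballooning and abrupt dye entry without a preceding apoptotic phase, and blot for cleaved gasdermin D versus caspase-3. Protection by caspase-1 inhibition and, more decisively, loss of early lysis after gasdermin D knockout would establish the mechanism.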